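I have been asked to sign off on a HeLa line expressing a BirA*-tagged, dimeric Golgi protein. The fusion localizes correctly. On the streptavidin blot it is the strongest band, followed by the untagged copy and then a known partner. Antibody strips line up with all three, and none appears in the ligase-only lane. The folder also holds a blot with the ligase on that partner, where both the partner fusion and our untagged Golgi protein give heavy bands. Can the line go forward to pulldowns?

My first question is whether I have any reason to distrust the usual expectation of a dominant fusion band. That expectation fails when the bait accepts biotin poorly. Such a protein stays pale whether the enzyme sits on it or next to it, and its neighbors can outshine it.

The second blot answers this. Our Golgi protein is heavily labeled by a ligase on its partner, so it is clearly a good substrate. The partner takes up label well too. Nothing expected is missing or hidden beneath the fusion, and I have no reason to request another construct.

I will therefore read the blot in the ordinary way. The strong fusion band reflects self-labeling by an active enzyme, the untagged band fits incorporation into dimers, and the partner band supports proximity. The antibody strips support those identities, and the ligase-only lane accounts for background.

I am approving the line for pulldowns, with the ligase-only cells processed alongside it. My note will describe the partner as a neighbor, since band strength gives me neither an affinity nor a distance.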